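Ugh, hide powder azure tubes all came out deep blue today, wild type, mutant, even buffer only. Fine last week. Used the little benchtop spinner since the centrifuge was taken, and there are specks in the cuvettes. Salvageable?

Probably, if you still have the tubes. The specks are almost certainly undigested hide powder that the little spinner didn't pellet. The dye is bound to the particles, so any carryover makes even buffer look blue and read high.

Pour the cuvettes back into their tubes, put them on ice, and spin at 12,000 g or more for 5 to 10 minutes. Take only the top of the supernatant into clean cuvettes and reread at 595 nm. If the centrifuge is still busy, a 0.45 µm syringe filter will do, provided you treat every tube alike. Try the buffer tube first: if it comes out nearly colourless, you have your answer.

The catch is timing. If the reactions were stopped, the new readings should be usable. If they sat unstopped with substrate in them, digestion has continued, so treat wild type versus mutant as qualitative and repeat for numbers.

If the blank stays blue once it is free of particles, dye really has been released, most likely by contaminated buffer or a deteriorated substrate suspension, and today's run is lost. Incubate freshly weighed powder in old and fresh buffer, alongside the old suspension if you kept one, and replace whichever turns blue. If they all do, wash the powder in buffer until the washes are clear, or open another bottle.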